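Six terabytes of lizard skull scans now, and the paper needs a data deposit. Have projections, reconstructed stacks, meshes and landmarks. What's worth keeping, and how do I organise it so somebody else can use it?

I'd deposit the reconstructed stacks, meshes and landmarks, and keep the projections in institutional cold storage. Stacks let people segment afresh, while meshes and landmarks let them reproduce your analysis. Projections are rarely reused, but they are your only route to a better reconstruction.

1. Choose the repository first. MorphoSource is the natural home for skull scans, with Zenodo or Dryad for landmarks and code. Ask about size limits and charges now, and check the lending museums' sharing terms.

2. Crop each stack to the skull with a small margin, which often saves a great deal of space. Use losslessly compressed TIFF at the original resolution and bit depth, and record crop offsets so the meshes still align. Leave out test scans and duplicate reconstructions.

3. Export the exact meshes you landmarked as PLY or STL, noting any smoothing, decimation or mirroring. State the units, because these formats don't reliably carry them.

4. Save raw landmarks, before Procrustes alignment, as CSV or TPS. Include definitions, a numbered diagram, your missing value convention and any semilandmark sliding rules.

5. Make one folder per specimen, named by museum code and catalogue number, with subfolders for stack, mesh, landmarks and scanner logs. Repeat that identifier in every filename, since species names change.

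6. Provide a master CSV with one row per scan, giving identifier, species, sex, locality, preservation, scanner, voltage, current, filter, voxel size and DOI.

7. Add a README explaining the layout, software versions, licence and citation, along with analysis scripts and checksums.

If the stacks are still too large, ask your library to host them under a linked DOI. Deposit projections too if the paper concerns reconstruction methods or the specimens can't be rescanned.

Before uploading everything, have a colleague open one specimen and reproduce a measurement using only the README. Then reserve the DOI and request reviewer access, as the transfer could take days.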